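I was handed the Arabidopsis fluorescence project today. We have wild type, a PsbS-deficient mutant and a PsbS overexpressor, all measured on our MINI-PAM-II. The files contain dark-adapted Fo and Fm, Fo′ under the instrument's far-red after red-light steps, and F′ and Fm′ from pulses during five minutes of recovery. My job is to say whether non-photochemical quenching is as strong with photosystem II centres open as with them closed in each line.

I should calibrate the far-red before comparing any genotypes. Switching it on can intensify the measuring light, and even a slight lift in Fo′ would erase much of Fo − Fo′. The mutant worries me most, since its gap should be smallest.

I will toggle far-red over an inert fluorescent standard at the original settings, take the on/off signal ratio, and divide every far-red reading by it. A non-fluorescent blank will tell me about offsets. Afterwards I will subtract photosystem I fluorescence from everything, exploring values around 30% of Fo.

My open estimate is then (Fo/Fo′ − 1) × Fm/Fo, and my closed estimate is Fm/Fm′ − 1.

Could a lower open value just reflect relaxation? To find out, I will fit Fm/F′ − 1 against Fm/Fm′ − 1 leaf by leaf, keeping only reopened points without actinic light. F′ precedes Fm′ by less than a second, so relaxation cannot account for a slope below one. I want that slope to match my direct open-to-closed ratio, with an intercept near Fm/Fo − 1.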